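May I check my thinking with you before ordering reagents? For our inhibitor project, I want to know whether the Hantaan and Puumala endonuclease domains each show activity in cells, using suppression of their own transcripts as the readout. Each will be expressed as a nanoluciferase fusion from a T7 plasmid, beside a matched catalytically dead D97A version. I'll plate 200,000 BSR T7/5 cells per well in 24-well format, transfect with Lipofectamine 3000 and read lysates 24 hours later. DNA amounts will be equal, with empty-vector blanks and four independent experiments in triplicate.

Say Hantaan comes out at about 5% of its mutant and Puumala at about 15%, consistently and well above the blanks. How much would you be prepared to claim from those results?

I'll start with what else could dim the wild-type wells. Lipofectamine and plasmid DNA stress cells, but both are matched across each pair, as are the T7 polymerase supply, lysis buffer and substrate. The luciferase tag could affect folding, but it is also shared. D97A might change the fusion's stability, although it would need to raise abundance roughly sevenfold and twentyfold, independently of catalysis, to explain these results. Loss of nuclease activity is a much likelier consequence of removing a metal-binding aspartate in both proteins.

Then I think about what the endonuclease itself does besides cutting its own message. It probably attacks host RNA too, which could reduce translation or kill cells, and removing the medium would discard detached cells and leaked luciferase. For death alone to explain the numbers, though, about 85 to 95% of the signal would have to be lost that way within 24 hours, while the abundant cytoplasmic reporter RNA was spared. That seems unlikely for a fairly unselective nuclease, especially one that limits its own production by cutting its transcript. Some host damage may contribute, but damage that disappears with D97A is itself evidence of catalytic activity, so it would not overturn your main conclusion.

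I would be prepared to claim that both domains are active in cells, suppressing their own expression by about 95% for Hantaan and 85% for Puumala in a manner dependent on the catalytic residue. Transcript degradation is the likeliest explanation, although luminescence does not measure it directly or show selectivity for that RNA. I would say that Hantaan suppresses more strongly in this assay, without calling it a threefold better enzyme, because the output also depends on expression and feedback. I would order the reagents, since those windows are a good basis for seeking inhibitors that restore wild-type signal relative to D97A.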